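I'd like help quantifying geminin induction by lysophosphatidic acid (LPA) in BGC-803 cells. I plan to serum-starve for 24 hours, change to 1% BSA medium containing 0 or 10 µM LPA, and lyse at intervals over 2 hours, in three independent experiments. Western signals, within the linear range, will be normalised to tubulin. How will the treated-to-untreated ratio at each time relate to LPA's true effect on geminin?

If the ratio proved misleading despite linear signals and even tubulin, the place to look would be the medium change shared by both arms. Fresh medium and BSA might alter geminin in starved cells. However, both arms receive them for the same time, so their effect is represented in each denominator and cannot by itself create an apparent LPA response.

A subtler failure would arise if the BSA carried enough bound lipid, including LPA, to stimulate the controls and compress the ratio towards one. This would require a substantial share of the response to be triggered already. That is possible with crude albumin, but unlikely with the fatty-acid-free grade normally used to deliver LPA, which should be used here. Albumin also lowers free LPA, but that is part of ordinary delivery, and 10 µM is a generous dose.

The treated-to-untreated ratio should therefore estimate LPA's true fold effect on total geminin at each time, without systematic inflation or suppression, for 10 µM LPA in 1% BSA. Divide tubulin-normalised geminin by its time-matched control on the same blot, and average the log ratios across experiments. A time-zero lysate will show any drift caused by the medium change.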